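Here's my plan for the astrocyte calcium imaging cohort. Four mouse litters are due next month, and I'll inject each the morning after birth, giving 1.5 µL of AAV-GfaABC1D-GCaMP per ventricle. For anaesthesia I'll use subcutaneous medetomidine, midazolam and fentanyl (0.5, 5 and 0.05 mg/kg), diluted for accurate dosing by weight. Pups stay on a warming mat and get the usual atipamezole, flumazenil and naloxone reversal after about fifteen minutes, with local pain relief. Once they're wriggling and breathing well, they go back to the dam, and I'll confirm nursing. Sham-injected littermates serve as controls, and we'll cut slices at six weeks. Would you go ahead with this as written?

The injection itself seems reasonable. A volume of 1.5 µL per ventricle is within ordinary neonatal practice, and six weeks allows ample expression. Dilution deals with dosing error, the mat with cooling, and sham littermates with developmental effects of the procedure, provided they receive the same anaesthetic.

The drug doses give me more pause, because this is the standard adult mouse mixture going into animals about a day old. Scaling by weight does not account for immature liver metabolism, kidney function or respiratory control. All three agents could persist much longer than in an adult, and fentanyl with midazolam depresses breathing.

Does reversal settle that? The antagonists compete at receptors without removing the drugs, and naloxone and flumazenil are short acting. Their clearance may also be slower in pups, but I cannot assume that they will outlast the sedatives. A pup could wriggle, breathe well and even begin nursing, then become sedated again in the nest, stop feeding, cool down or be rejected. Your recovery checks would all be passed before that happened. Sham controls would share the harm, and treating all four litters alike could cost the cohort.

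I can't put a number on delayed deaths, and I am only moderately confident that they would occur. Still, the risk is hard to justify for an injection lasting a few minutes, when an anaesthetic that leaves through the lungs is available.

I would not go ahead as written. I would arrange with your veterinarian to use brief isoflurane through a neonatal nose cone, confirming adequate depth and keeping the warming and local analgesia. I would also treat the first litter as a pilot, checking milk spots, weight and survival that evening and over the next two days before committing the rest, as far as birth dates allow.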